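Dear Student,

Examining bird tissue under the microscope is meant to reveal which stage of the parasite Leucocytozoon is present. One stage is a giant, encapsulated body. Yet many small stages crammed into a blood vessel look much the same, with the vessel wall passing for a capsule, so giants are overcounted. Any category defined by appearance collects impostors.

That brings me to your proposal.

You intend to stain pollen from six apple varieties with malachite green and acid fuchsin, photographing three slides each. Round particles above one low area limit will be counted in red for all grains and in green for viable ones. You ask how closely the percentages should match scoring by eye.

Your green particle, like that giant body, gets its name from its outline. In certain grapevines, viable grains bear small stained blobs, probably extruded cytoplasm, counted in green but not red. If apple does likewise, expect affected varieties to read too high, on all three slides alike.

The pathologist can stain for the vessel wall, but your stain colours the impostor too, so use size. Inspect each variety for blobs and measure them alongside grains. Keep the red minimum below the smallest aborted grains, and raise the green minimum to just under the smallest viable ones. Overlay the counts on your photographs: every green object should be a whole grain also counted in red.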